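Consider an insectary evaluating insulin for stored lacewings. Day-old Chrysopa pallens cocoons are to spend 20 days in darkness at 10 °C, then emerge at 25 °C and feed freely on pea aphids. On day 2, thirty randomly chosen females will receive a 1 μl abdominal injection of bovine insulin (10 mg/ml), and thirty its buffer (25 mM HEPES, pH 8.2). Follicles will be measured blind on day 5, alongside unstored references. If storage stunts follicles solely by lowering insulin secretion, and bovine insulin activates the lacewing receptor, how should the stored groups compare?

Insect insulin-like peptides signal that nutrients are available for reproduction. Acting through the insulin receptor, and together with juvenile hormone, they promote vitellogenin production and follicle growth. If cold storage only reduces their secretion, the responding tissues remain competent, and injected bovine insulin can replace the missing signal.

Could the injection restore growth simply by wounding or feeding the female? Both stored groups receive the same wound and buffer, so neither explains a difference between them. The insulin does add 10 μg of protein, but a female eating aphids freely takes in roughly hundreds of micrograms or more each day. Its food value over three days is negligible, whereas 10 μg is a large hormonal dose for an insect this size.

The insulin-injected females should therefore have larger follicles on average, with more advanced yolk deposition, than the buffer-injected females on day 5. Their follicles should shift towards the size of the unstored references, which will show how complete a rescue the single injection achieves.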